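Finding the chaperone Hsp70 in purified, stalled ribosomes, a hurried reader assumes that it grips the emerging protein chain. It can instead be touching a ribosomal protein, probably uncovered when a salt wash removes the small subunit. Recovery alone may overstate binding to the chain.

A related mistake arises when a reporter is applied to an epithelial sheet. Loose cells on top may light up, and flow cytometry, which discards position, scores them as successful delivery to the sheet. The mechanisms differ, but each measurement risks awarding a structure something held by its neighbour.

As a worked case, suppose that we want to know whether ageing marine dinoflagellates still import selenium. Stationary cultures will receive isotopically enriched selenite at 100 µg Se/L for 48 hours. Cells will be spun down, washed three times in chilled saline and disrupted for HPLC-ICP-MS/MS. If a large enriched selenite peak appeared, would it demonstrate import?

The cell interior stands where the chain and the sheet stood, and the outer surface is the overlooked neighbour. Disruption, like cytometry, destroys the record of position. The isotope shows where the selenite came from, but not whether it crossed a membrane. Import would be overestimated, and even inactive cells might appear active.

The earlier cases are resolved by mapping contacts or positions, but here the surface must be stripped. Selenite persists through plain saline, and more comes away with phosphate, while organic selenium is largely retained. Wash three times in cold 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, centrifuging at 3,800 × g for 10 minutes each time. In extracts made after successive washes, selenite should approach a constant level as organic peaks hold. Since washing cannot prove location, describe that remainder as putative, wash-resistant selenite.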